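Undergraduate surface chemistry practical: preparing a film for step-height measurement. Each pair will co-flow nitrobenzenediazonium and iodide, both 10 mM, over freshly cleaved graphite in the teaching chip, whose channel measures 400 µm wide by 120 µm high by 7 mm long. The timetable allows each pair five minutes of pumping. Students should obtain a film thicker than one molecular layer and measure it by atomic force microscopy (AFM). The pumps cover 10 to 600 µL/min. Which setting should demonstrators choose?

1. Set each inlet to 50 µL/min, giving about 0.2 seconds of residence. This produces roughly 2 nm in the middle of the channel within the time allowed. Both ends of the pump range give only a monolayer, about 1 nm.

2. Stop students from slowing the pumps to give the reaction more time. Dropping to 10 µL/min halves the thickness in a short run, and that setting takes about an hour to come close to catching up.

3. Pump for the full five minutes, using 250 µL of each solution. Growth slows after the first layer, so a little overtime adds little. Reaching 3 nm takes about two hours.

4. Rinse, dry and mark the centreline 3.5 mm along. Everyone must measure there, because thickness rises and then falls downstream and is lowest on the iodide side.

5. Scratch through to bare graphite and record the AFM step. Do not substitute the Raman D/G ratio, which barely changes where thickness varies.

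6. Print 50 µL/min per inlet for five minutes on the worksheet, and preset every pump accordingly.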